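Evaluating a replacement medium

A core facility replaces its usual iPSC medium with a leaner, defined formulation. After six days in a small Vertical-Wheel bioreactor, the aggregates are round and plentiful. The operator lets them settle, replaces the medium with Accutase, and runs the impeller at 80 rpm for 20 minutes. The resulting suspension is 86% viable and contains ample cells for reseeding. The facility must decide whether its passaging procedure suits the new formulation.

Before harvesting the next vessel, withdraw a well-mixed sample and digest it for the same time without stirring. Use its count to estimate the cells remaining in the vessel, then divide the harvested total by that estimate. Compare this recovery with replicate harvests in the old medium. Viability cannot substitute, because lysed cells are never counted, and half the culture can vanish behind a reading above 80%. A large shortfall at equal enzyme time points toward medium-dependent shear sensitivity rather than overdigestion. That explanation is unproven, so test whether slower stirring helps.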